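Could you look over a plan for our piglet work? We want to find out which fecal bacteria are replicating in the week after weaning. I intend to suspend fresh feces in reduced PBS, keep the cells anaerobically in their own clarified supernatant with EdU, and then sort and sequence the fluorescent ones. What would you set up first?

Sortable cells arise when bacteria copy DNA and incorporate EdU in the tube. Bacteria from healthy C57BL/6 mouse feces show essentially no labeling in diluted supernatant alone, whereas mixing it 1:1 with reduced BHI labels nearly as well as pure broth. Piglet feces need checking, so try 1:1 alongside other ratios, pure broth and no-EdU controls, using 20 µM EdU anaerobically for three hours at 37°C. Judge enrichment against the whole incubated community, remembering that unlabeled taxa may still replicate. Keep the 1:1 mixture if it labels about as well as broth.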